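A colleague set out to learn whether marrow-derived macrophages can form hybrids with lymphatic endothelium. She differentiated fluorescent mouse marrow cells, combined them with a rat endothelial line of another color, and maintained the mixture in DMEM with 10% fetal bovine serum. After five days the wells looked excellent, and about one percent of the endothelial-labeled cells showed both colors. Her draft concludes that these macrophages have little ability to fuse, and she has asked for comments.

The conclusion is premature, because even capable cells seldom fuse in 10% serum. She has effectively run the negative control. Without serum, differentiated marrow cells can yield around one double-positive cell in ten. Withdrawal may imitate tissue stress, though that explanation is unproven.

She should prepare the marrow with three days of CSF-1 and three more of CSF-1 plus IL-4 or IL-10, each at 10 ng/mL, then seed it 1:1 with endothelial cells in 10% serum for one night only. The decisive change comes next morning. After three rinses in DPBS lacking calcium and magnesium, the cells go into low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free bovine serum albumin. They receive neither serum nor endothelial growth factors for five days. Her original condition should run alongside.

Harvesting parallel wells daily, she should gate live singlets and compute 100 × double positives / all endothelial-labeled cells. Engulfment of dying cells can inflate this value, so she also needs starved monocultures for viability, monocultures mixed at harvest for background, and images showing both labels filling cells with several intact nuclei.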